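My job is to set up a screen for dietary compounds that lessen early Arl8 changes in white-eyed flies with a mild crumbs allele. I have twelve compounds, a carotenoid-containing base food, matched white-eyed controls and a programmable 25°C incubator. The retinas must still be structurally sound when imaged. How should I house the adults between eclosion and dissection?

The awkward thing is that the agent that eventually destroys these specimens also produces my signal. Whenever that is so, minimising exposure can leave beautifully preserved samples with nothing to measure.

With no screening pigment in these eyes, my instinct would be a few hundred lux. But the Arl8 phenotype requires light, probably to send rhodopsin through the degradative pathway. Failure in dim light is only an inference, yet if untreated mutants resembled controls, I'd have no increase to suppress and would miss every useful compound.

Nor can I simply maximise exposure. As it happens, continuous bright light makes controls form clusters too, and the difference vanishes.

I'll therefore set 12 hours at 2,100–2,500 lux, metered where the vials stand, followed by 12 hours of darkness. That leaves this allele's retinas intact for ten days, and I'll dissect on day five, about six hours after lights-on. An untreated pilot comes first. Controls should have Arl8 rows near the rhabdomere bases. If they have neither rows nor many clusters, I'll suspect too little light, whereas frequent large clusters would suggest excess or a night-time leak. I'll start dosing once mutants show larger, brighter spots alongside intact phalloidin-stained rhabdomeres.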